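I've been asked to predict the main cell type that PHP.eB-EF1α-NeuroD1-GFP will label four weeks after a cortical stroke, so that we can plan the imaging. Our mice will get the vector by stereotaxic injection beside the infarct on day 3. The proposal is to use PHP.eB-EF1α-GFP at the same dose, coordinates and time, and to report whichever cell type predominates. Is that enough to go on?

Using a reporter in place of NeuroD1 after a stroke makes me stop and check the route. When these vectors go in through the blood just after the injury, they disagree badly at one week: about half of the reporter's labeled cells are endothelial, compared with about 1% for NeuroD1-GFP. For that design I would insist on comparing both constructs in injured mice at the planned dose and time.

Ours go straight into the brain on day 3, and we look about a month after the stroke. With that route and schedule, both vectors mainly label neurons. I am being asked only for the predominant cell type, so the reporter will give the right answer, and an extra NeuroD1 group would spend mice without changing it.

I'll inject the GFP vector as proposed, collect the brains at four weeks, and count GFP against NeuN around the injection site. We will plan the imaging from those sections.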